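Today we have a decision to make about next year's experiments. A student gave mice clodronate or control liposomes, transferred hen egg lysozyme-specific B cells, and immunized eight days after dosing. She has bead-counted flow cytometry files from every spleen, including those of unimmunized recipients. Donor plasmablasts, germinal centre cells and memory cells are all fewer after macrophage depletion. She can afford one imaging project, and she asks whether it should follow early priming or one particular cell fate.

Before she books the microscope, she needs to know how many B cells those spleens held. Clodronate can profoundly shrink the entire B cell pool, and her eight-day wait does not protect her from that. A subset's count is the pool size multiplied by its frequency. If the pool falls to a third and responders follow it, perfectly normal priming looks threefold worse for every fate.

So first, she plots total lymphocytes and total B cells per spleen by treatment. Her B cell gate must include CD138-positive cells with reduced CD19, or she will discard plasmablasts. Any overall loss is a finding of its own.

Second, and this matters most, she calculates 100 × donor subset events ÷ total B cell events for each mouse. If the pool shrank, this becomes her main comparison. Where donors make up a substantial share, she divides by host B cells.

Third, she asks whether donors really follow the pool, using her unimmunized recipients. Similar donor frequencies across treatments support the division. Similar donor counts despite host loss mean that dividing would flatter the treated mice, so she keeps counts. If neither matches, she divides responding counts by the mean unimmunized donor count for that treatment.

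Fourth, she expresses each subset as a percentage of all donor cells, since uniform loss leaves that mixture alone.

Fifth, she compares the logged normalized values with experiment as a blocking factor, and shows individual mice beside pool sizes and donor composition.

Now she can choose. A fate that falls both after normalization and within the donor population deserves the imaging project. If everything merely follows the pool, she has no evidence of a specific macrophage requirement to pursue. Remember that support for this approach is limited and laboratories disagree, so run the first and third steps on your own mice before relying on it.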